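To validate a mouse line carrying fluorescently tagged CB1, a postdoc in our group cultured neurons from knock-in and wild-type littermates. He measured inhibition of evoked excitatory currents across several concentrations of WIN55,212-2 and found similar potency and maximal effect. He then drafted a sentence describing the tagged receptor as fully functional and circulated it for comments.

The sentence claims more than he tested. A tag could seriously compromise responses to endogenous cannabinoid while leaving the WIN curve in place, EC50 included. The probable reason is receptor reserve, which strong agonists can exploit far better than weak ones.

My main request is that he challenge both genotypes with the partial agonist THC, spanning about 0.01–1 µM, and with the native agonist 2-AG, starting at about 0.1–10 µM and continuing to a plateau. He should deliver stimuli at 0.1 Hz, as higher frequencies reduce THC's effect. After converting currents to inhibition with 100 × (1 − drug amplitude/baseline amplitude), he should compare logistic fits.

A lower THC ceiling together with a right-shifted 2-AG curve would indicate reduced function, without showing whether expression or coupling is responsible. Agreement across all three ligands would support normal function at excitatory terminals. Inhibitory terminals need a separate look.

Laboratories have had mixed results with this discrepancy, and it may not occur in his line. Recording the ligands side by side will let him find out.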